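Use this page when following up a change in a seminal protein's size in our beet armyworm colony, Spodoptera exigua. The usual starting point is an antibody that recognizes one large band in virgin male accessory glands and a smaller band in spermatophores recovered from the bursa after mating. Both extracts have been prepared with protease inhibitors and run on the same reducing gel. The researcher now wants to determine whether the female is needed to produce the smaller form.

The essential sample is a spermatophore completed away from the female. Comparing gland with bursa changes two things together, because the protein meets both her secretions and the rest of his ejaculate. Even immediate dissection comes after both encounters.

1. Set out virgin pairs after lights-off and start a timer as each couples, so that contact is the same for every male.
2. Gently separate the moths at five minutes and take the female away. Interruption need not leave a partial spermatophore, because he continues building it without her.
3. Hold him alive in a clean vial until it is finished. There is no established waiting time, success rate or best way to part the pair. Use a few practice pairs to learn when growth ends and whether the bulb, neck and filling match those from fresh natural matings.
4. Lift it off with clean forceps, discarding broken or unfinished specimens. These could lack the secretion that carries the enzyme.
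5. Snap-freeze promptly and extract with protease inhibitors. Keep delays equal, because removing the female does not stop proteolysis.
6. Blot it beside virgin male accessory glands, virgin tracts of both sexes, and natural spermatophores matched as closely as possible for time since coupling. These lanes identify the precursor, cross-reacting bands and the normal product.
7. Look for the smaller form in the external specimen. Its presence points to a male protease and indicates that residence in the female is unnecessary for that cut. She could still speed it up or degrade the products later. If only the precursor appears, a female role is possible, but first exclude slower processing or abnormal formation.

Cleavage in external spermatophores is documented for just one accessory gland protein, so test each new target. State in your report that five minutes of contact could leave female traces, and use uninterrupted matings to follow the protein's later fate.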